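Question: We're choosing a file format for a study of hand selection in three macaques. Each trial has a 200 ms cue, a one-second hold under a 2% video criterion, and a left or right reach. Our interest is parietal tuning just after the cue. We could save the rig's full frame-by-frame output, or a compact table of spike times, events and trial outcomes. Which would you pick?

Best answer: The table reduces a continuous quantity to a verdict. Once that's done, all passing cases look identical, even if they lean in opposite directions in your two conditions.

Here, "hold successful" could cover a tiny left twitch after left cues and a right twitch after right cues. The accompanying neural activity might masquerade as a selection signal, and you'd have discarded the means of finding out.

Save the full output, because a 2% criterion doesn't exclude instruction-specific movement. Make sure it includes each hand's centroid and luminance, starting before the cue. Within each animal, decode the instruction from accepted trials' cue and delay motion, using cross-validated linear discriminant analysis and label shuffles. A burst found only in animals with decodable motion is suspect, though its cause remains unproven. Look for it in those with uninformative motion before calling it selection.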